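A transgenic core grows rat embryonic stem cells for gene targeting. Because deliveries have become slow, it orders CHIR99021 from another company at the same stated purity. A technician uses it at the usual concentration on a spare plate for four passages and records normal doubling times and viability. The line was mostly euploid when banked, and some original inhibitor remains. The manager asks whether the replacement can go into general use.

Approving a reagent on purity and growth is customary, but overlooks chromosomes.

**What could have gone wrong?** Another company's CHIR99021 can double aneuploidy or worse within about three passages while cells look healthy.

**What should the core do?** It should split one karyotyped vial between both products for at least three passages, then compare about 55 G-banded metaphases each. Evidence is limited, so each source needs testing.

**When can working stocks be exposed?** They must wait until euploidy meets the injection threshold and the difference's 95% interval excludes an unacceptable drop.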